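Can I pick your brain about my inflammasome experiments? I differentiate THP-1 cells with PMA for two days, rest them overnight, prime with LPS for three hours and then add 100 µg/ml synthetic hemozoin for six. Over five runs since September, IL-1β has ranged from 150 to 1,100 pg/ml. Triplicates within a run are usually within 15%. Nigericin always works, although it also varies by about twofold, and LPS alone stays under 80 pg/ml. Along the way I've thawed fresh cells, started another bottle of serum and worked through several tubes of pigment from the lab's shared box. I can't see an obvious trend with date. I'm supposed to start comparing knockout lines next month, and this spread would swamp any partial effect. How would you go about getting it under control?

My best bet is the pigment, since it clumps, settles and varies between preparations. The twofold nigericin spread suggests the cells contribute too. I'd tackle things in this order.

1. Make one pigment stock for the whole project. If the tubes come from different syntheses, check crystal size by scanning electron microscopy before pooling, aiming for a uniform 0.8 to 1 µm. Rushed synthesis gives nanocrystals that can stimulate mouse macrophages more per microgram, though THP-1 cells may differ. Pool enough, sonicate until evenly dispersed, and quantify heme by dissolving a sample in 20 mM NaOH with 2% SDS and reading near 400 nm against hemin. Store single-use aliquots, sonicate each identically and vortex between additions.
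2. Standardize the cells. Reserve one serum lot, bank low-passage vials, keep cultures below a million per ml, and use them within a fixed window, such as two to six weeks after thawing.
3. Fix the differentiation and priming. Use single-use PMA and LPS aliquots, keep timings constant, and try a 48-hour rest if attachment varies.

To find the main source, test the remaining tubes and your new stock on one plate at 50, 100 and 200 µg/ml, alongside nigericin. Differences between tubes implicate the pigment. If they agree, compare sera and cell stocks next.

Some spread will remain, so run every knockout beside its matched control in at least four independent experiments, and analyze log concentrations with run as a block. Include TNF to check priming and LDH to check death, and avoid normalizing to nigericin if your knockouts could affect it.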